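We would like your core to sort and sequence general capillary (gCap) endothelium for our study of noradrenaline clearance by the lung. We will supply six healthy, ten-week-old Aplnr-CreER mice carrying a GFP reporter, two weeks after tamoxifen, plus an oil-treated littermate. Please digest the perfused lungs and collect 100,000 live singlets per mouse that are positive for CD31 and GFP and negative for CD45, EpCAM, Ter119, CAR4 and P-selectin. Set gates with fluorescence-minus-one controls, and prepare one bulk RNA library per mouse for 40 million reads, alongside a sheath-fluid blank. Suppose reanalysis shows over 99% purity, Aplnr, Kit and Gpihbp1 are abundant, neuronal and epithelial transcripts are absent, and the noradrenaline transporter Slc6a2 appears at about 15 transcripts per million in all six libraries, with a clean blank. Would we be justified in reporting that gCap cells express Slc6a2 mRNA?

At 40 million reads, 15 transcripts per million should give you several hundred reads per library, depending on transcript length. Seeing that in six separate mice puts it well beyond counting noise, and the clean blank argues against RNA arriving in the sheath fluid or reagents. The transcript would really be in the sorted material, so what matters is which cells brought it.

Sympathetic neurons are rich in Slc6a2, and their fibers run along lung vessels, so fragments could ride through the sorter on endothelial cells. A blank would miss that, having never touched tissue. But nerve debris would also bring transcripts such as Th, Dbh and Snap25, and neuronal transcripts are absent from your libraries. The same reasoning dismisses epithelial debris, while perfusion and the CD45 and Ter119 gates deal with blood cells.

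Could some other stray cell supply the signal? Any cell that satisfies your gates counts toward the 99%, so reanalysis puts no limit on labeled endothelium from other vessels. It took experiments to show, on evidence that is still limited, that Aplnr-CreER also labels some venous and arterial cells, amounting to a few percent of labeled cells in tissue, and that the labeled venous cells mostly escape a P-selectin gate. That same evidence suggests that venous endothelium in young lungs expresses Slc6a2, and that labeled venules carry Gpihbp1 too.

How many would reach your tubes is uncertain, but suppose they were 2% of the cells, with similar RNA content. At 750 transcripts per million, they would account for all 15. Your capillary markers would remain abundant because they reflect the majority, and all six mice would agree because they share a driver and gates.

So these results would not justify saying that gCap cells express Slc6a2, only that it is present in gCap-enriched Aplnr-lineage endothelium. I suggest we run single-cell sequencing on a pilot of this sort first. That would let you see whether the transcript lies in gCap cells themselves or is confined to cells bearing venous markers such as Bst1 and Amigo2.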